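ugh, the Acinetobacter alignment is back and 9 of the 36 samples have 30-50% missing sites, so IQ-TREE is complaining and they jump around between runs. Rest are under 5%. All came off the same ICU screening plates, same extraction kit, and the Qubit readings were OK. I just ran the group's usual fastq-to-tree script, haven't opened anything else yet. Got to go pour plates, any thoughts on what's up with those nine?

My best bet is that those nine are a different Acinetobacter species from your script's reference. Screening plates readily pick up A. pittii and A. nosocomialis alongside A. baumannii, and divergent reads map poorly, leaving gaps that destabilise the tree.

After the plates, run seqkit stats on the FASTQs, check mapping rate and depth, and run Mash against Acinetobacter type strains.

- If yield is normal but mapping is poor, suspect another species. A Mash distance above about 0.05 from your reference supports that. Analyse each species with its own reference.
- If they map well but depth is below about 20 to 30×, the script's depth filter is probably masking sites. Good Qubit readings don't guarantee even library pooling. Top up the sequencing to about 50×.
- If depth is fine but many sites have mixed alleles, you probably have mixed cultures. Restreak, pick single colonies and resequence.

If it's still unclear, assemble the nine with Shovill and run Kraken2 on the reads. An assembly well above 4 Mb suggests a mixture, and Kraken2 will flag other genera.

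Meanwhile, rebuild the alignment and tree from the 27 good samples, but don't count the nine as excluded from any ICU cluster. Hang on to the original plates, and pour a few extra for restreaking.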